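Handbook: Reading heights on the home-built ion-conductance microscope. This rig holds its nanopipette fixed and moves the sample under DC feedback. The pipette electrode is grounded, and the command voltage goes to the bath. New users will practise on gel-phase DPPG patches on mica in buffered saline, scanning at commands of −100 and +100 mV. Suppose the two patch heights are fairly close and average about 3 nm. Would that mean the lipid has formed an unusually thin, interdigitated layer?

An ion-conductance step height includes any difference in the pipette's standoff from the two surfaces. DPPG and mica differ in charge, so expect an ordinary bilayer of roughly 5 nm to average near 3 nm. That reading is no evidence of interdigitation.

1. Convert commands to pipette voltage relative to bath, since that determines the response. Here, a −100 mV command puts the pipette at +100 mV.
2. Scan one edge with the pipette at +100, −100 and +100 mV, waiting 2–5 minutes after each change. A reversible shift indicates the artifact, while failure to recover suggests drift or sample change.
3. Do not accept close readings or their mean as the thickness, because both readings can be low.
4. Measure between stacked DPPG layers if any exist, because identical surfaces cancel the offset.
5. Otherwise, use atomic force microscopy in the same buffer at about 100 pN. Compare with the expected molecular height, since charge can affect that instrument too.

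Report thinning only if step 4 or 5 shows it.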